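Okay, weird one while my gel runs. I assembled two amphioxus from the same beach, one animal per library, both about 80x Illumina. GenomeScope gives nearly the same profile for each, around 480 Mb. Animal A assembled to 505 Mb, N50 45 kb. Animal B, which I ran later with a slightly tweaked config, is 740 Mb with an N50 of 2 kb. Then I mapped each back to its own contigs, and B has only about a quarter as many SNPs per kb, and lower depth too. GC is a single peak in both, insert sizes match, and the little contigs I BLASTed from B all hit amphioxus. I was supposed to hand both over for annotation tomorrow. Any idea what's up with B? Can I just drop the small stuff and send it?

B has most likely assembled its two haplotypes separately, and your config tweak is the prime suspect. Amphioxus is extremely heterozygous, so one small setting change can shatter the assembly into short, redundant pieces. When alleles land on separate contigs, the reads divide between them, so depth falls and SNPs vanish while the assembly grows. The matching GenomeScope profiles say the animals themselves are similarly heterozygous.

Don't just drop the small stuff. With an N50 of 2 kb, half the assembly is in contigs about that size or shorter, so you'd lose real genes and still keep the longer duplicates. Even at 740 Mb, B may already be missing real sequence.

While the gel runs, diff the two configs and the logged commands, including software versions. Look first at bubble popping, haplotype merging or diploid settings, then at k-mer sizes, since larger k tends to keep alleles apart. Even changing the k-mer step by one can matter. Also check that B finished every stage and that you picked up the final scaffolds, because an intermediate contig file can look just like this. To confirm the splitting, plot per-contig depth for both. B should have a large peak at about half of A's main one.

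The fix is to rerun B with A's exact config and version in a fresh directory. I'd expect roughly 500 Mb, an N50 in the tens of kb and SNP density close to A's. Compare metazoan BUSCO scores before handing it over, remembering that broken duplicates can score as fragmented or missing. If B stays bloated under identical settings, compare read trimming and quality, then try Platanus at a few k-mer steps or collapse it with Redundans, allowing for several percent divergence between alleles. Purging alone is unlikely to recover A's contiguity.

Start the rerun today, send A tomorrow and tell the annotators B will follow. They can build the repeat library and train gene predictors on A, then reuse both for B, so the delay should cost very little.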